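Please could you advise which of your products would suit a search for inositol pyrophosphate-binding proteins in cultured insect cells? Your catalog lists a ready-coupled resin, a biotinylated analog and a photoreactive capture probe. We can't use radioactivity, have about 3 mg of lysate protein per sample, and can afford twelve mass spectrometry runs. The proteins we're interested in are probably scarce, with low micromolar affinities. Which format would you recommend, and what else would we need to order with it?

We'd recommend the photoreactive capture probe. Low micromolar binders are easily lost during washing, and covalent capture lets you wash hard enough to see scarce proteins above background.

You would also need:

1. Unlabeled inositol pyrophosphate of the same isomer as a competitor, preferably a nonhydrolyzable analog.
2. InsP6, to identify proteins that prefer the pyrophosphate.
3. Streptavidin magnetic beads, plus biotin click reagents if the probe has a clickable handle.
4. A UV lamp matched to the probe, typically 365 nm for diazirines.
5. Protease and phosphatase inhibitors, desalting columns and sequencing-grade trypsin.

Use your twelve runs for four biological replicates each of probe alone, probe plus pyrophosphate competitor, and probe plus InsP6. Start with desalted lysate at 2 to 3 mg/mL, 5 to 10 µM probe and a 50- to 100-fold excess of competitor, added first. Irradiate on ice, remove free probe, capture, wash with SDS and then urea, and digest on the beads after rinsing out the detergent.

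Optimize by streptavidin blot first, including a no-UV control, to save your runs. Insect cells contain naturally biotinylated proteins, so judge hits by competition.

The resin is the better choice if you lack a UV source or want intact complexes, provided you keep washes brief. The biotinylated analog is most useful afterward, for confirming binding with purified candidates.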